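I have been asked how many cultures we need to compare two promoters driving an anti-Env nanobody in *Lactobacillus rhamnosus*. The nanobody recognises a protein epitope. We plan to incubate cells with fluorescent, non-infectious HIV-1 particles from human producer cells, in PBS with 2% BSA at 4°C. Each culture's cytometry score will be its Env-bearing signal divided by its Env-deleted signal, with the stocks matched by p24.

Unequal particle doses would be the usual worry, but the p24 matching covers that.

What bothers me is that every score rests on a blank whose inactivity we are taking on trust. When a blank gives more background than the sample contains, effects contract, and replication only measures the wrong number more precisely. I remember this from red-cell lysis assays: cells in plain buffer can burst more than cells with protein, which probably protects them, so the buffer control conceals weak activity.

My equivalent is the Env-deleted tube. A large denominator would squeeze both promoters' scores towards one or below. I could budget for needless cultures, or write off the weaker promoter as inactive.

Env-deleted particles do cling to this species more than Env-bearing particles cling to cells lacking the nanobody. Their producer-cell glycoproteins probably engage bacterial lectins, which BSA won't block. So I will choose the sample size after a pilot with both particles, both promoters and empty vector, with and without 50 mM methyl-α-D-mannopyranoside. The sugar should cut that sticking about four- to sixfold and leave capture intact. I will then calculate replicates from the culture-to-culture spread in sugar, scoring Env-bearing signal on each display strain minus that on empty vector.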